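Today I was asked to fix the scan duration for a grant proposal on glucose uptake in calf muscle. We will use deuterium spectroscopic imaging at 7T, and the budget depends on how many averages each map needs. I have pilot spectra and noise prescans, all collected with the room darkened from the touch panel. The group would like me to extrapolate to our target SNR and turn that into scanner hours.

The averages I need scale with noise variance, so first I must know whether the pilot noise was avoidable. The panel may leave the lighting drivers energised. Adding a lights-on scan wouldn't tell me, since their interference would be in both. I need a reference with the lighting breaker off.

I'll have facilities locate and label that breaker, checking the technical room too. They must confirm that operators may switch it and that we keep oxygen monitoring, ventilation, the intercom and emergency lighting.

Next I'll load a phantom, shut the RF door and acquire deuterium noise with no transmission, at one gain and bandwidth. I'll rotate through lights on, panel off and breaker off several times so that drift can't fool me. I want each channel's standard deviation and spectrum, plus the covariance between channels.

The budget turns on R, the panel-off standard deviation divided by the breaker-off one. Pilot conditions retain 1/R of the available SNR and demand R² times the averaging. If R were 1.3, I'd be requesting about 70% more acquisition time than necessary. Provided the pilot's noise is representative, I can divide my extrapolated averaging time by R², using R for the combined channels.

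Unless the panel proves equally quiet, every visit will go like this. We settle the participant, warn them about the dark, close the door and turn off the breaker, even if the lamps are already out. We confirm that we can monitor them and check a short noise scan against a similarly loaded breaker-off reference. Any excess sends us to other powered equipment and the door seal. Power stays off throughout acquisition and returns before they come out. Prescans and calibration phantoms get identical room conditions.

I won't promise savings yet, because this practice comes from a single site. If isolation makes no repeatable difference, the panel and the pilot estimate will do. Any lighting change means retesting.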